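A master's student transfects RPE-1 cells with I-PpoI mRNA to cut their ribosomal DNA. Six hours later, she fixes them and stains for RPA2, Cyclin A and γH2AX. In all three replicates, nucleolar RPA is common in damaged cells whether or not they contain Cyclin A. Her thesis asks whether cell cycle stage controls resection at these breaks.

The usual approach is to compare the groups at one late time with strong signal, but by then G1 cells may have caught up.

**Question 1. What do her replicates establish?**

They show only that both groups can accumulate RPA by 6 hours. Resection is mostly restricted to S/G2 during the first 2 hours and begins in G1 at around 4. Every replicate missed that early window.

**Question 2. What should she do next?**

She should collect cells at 0, 1, 2, 4 and 6 hours, focusing on 1–2 hours and verifying comparable γH2AX in both groups. After scoring RPA within and around nucleoli against an inactive-nuclease threshold, she should plot the positive fraction of each group's damaged cells. Dependence on CtIP and phosphorylation of RPA2 Ser4/Ser8 would support calling the signal resection.

**Question 3. What would an early gap that later closes mean?**

Prompt resection depends on stage, while G1 resection follows prolonged exposure. Recutting may make breaks persistent, but her design cannot distinguish this from G1 simply resecting slowly.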